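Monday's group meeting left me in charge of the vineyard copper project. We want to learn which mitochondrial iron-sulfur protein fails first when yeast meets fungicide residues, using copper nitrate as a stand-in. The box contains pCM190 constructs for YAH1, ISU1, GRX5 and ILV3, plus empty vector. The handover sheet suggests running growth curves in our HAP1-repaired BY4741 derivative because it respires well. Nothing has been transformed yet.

That repair is the thing to reconsider. Restoring Hap1 improves respiratory gene regulation, but it can also suppress the copper protection given by extra Yah1, leaving cells as unresponsive as W303. I could get four flat results with the target sitting in my box. Ordinary BY4741 will be my screening host.

The repaired strain becomes my comparison. I want that check because the host effect is thinly documented, for ferredoxin and copper alone, and surplus capacity is only a proposed cause. A hit confined to the unrepaired parent stays on my list.

I won't add antioxidant mutations. Deleting methionine sulfoxide reductases can wipe out the benefit, while deleting SOD2 makes surplus ferredoxin a liability, probably through released iron.

My bench order is as follows.

1. I transform all five plasmids and grow the cells without doxycycline in yeast nitrogen base, 2% glucose and required supplements. They need cluster assembly even while fermenting, and glycerol might move the bottleneck.
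2. I try 0.6–1.1 mM copper nitrate on the vector strain, aiming for a doubling time near seven hours.
3. I set log-phase cultures to OD600 0.1 and read growth at 30°C, plus and minus copper, in three or more independent runs.
4. I convert doubling times using μ = ln(2)/T and subtract the vector rate. Because one promoter does not guarantee equal expression, I also divide by each qRT-PCR fold increase.
5. I challenge weakened alleles of hits and key negatives with copper that barely touches the wild type. This can expose a target even with Hap1 working.
6. I distinguish damaged proteins from helpful neighbors by prelabeling with iron-55, washing out the label, incubating with or without copper, and immunoprecipitating. A target should retain fewer counts per amount of protein after copper.
7. I finish by checking whether the protective construct revives Rli1-dependent ribosomal subunit export.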